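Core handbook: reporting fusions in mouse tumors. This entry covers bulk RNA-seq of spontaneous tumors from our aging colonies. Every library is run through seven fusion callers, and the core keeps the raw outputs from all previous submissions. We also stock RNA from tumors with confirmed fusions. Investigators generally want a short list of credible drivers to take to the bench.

1. Convert names to current mouse symbols and match partners in either order, so that naming differences do not split votes. Keep each caller's orientation, breakpoints and read counts, including for archived animals.

2. Require agreement before consulting the archive. Begin with three of seven callers and tune on confirmed fusions. Voting catches rare false calls that recurrence misses. Do not demand all seven, since every caller overlooks some real events.

3. For each pair, divide the number of archived mice reaching that vote threshold in one sample by the number analyzed. Work out each caller's separate frequency as well. This step matters most: counting every call lets a single noisy program give a real driver the frequency of an artifact.

4. Drop pairs whose agreed frequency exceeds 10%, raising the limit if the colony's commonest driver comes near it. If only one caller finds a pair often, discount its vote and review the others. Look at who is behind every high frequency, because noisy programs may share mistakes.

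5. Drop same-strand neighbors less than 200 kb apart, which are probably read-through transcripts. Require four supporting reads from at least one caller to exclude weak evidence.

6. Exempt established oncogenic pairs from these filters when two callers agree, and list their single-caller hits for inspection. Real fusions can have very few reads.

7. Run diluted control RNA and confirmed tumors, withholding each animal from its own frequency table. Repeat without the exemption and note where each true fusion disappears, since a novel driver would meet the same fate. Do not skip this check. The frequency rules are reasoned rather than well tested, and the thresholds come from limited human work.

8. Review intergenic breaks and internal tandem duplications separately, because too few callers detect them for a vote to be meaningful.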